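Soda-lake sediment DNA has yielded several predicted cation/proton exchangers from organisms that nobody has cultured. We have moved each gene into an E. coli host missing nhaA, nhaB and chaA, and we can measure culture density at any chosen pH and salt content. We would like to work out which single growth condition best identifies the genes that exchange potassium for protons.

Let H(K) be the highest pH the host tolerates at potassium concentration K, and let A(K) be the extra tolerance a cloned antiporter provides. In this simple picture, growth identifies the antiporter only when

H(K) < medium pH ≤ H(K) + A(K).

Supplying plenty of substrate seems sensible, but potassium also raises H, possibly through the host's remaining transporters. With the customary 87 mM KCl, H exceeds 8.0, so a test at pH 8.0 breaks the left inequality. Moving to pH 8.5 restores it, but breaks the right one whenever A is small.

The solution is therefore to lower H. Omitting KCl brings it below 8.0, while potassium from the nutrients can still support antiport.

Accordingly, prepare 1% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at pH 8.0, adding no potassium or sodium compounds. Inoculate at 1% from neutral, unsupplemented cultures at OD600 1.0. Allow 24 hours at 37 °C, because rescued cells may lag.

The evidence for these boundaries is slim, so check both. Vector and Na⁺(Li⁺)-only controls must fail, a known K⁺/H⁺ antiporter must grow, and all must grow at pH 7.0. Low affinity could make A negligible, so retry negatives with 87 mM KCl.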